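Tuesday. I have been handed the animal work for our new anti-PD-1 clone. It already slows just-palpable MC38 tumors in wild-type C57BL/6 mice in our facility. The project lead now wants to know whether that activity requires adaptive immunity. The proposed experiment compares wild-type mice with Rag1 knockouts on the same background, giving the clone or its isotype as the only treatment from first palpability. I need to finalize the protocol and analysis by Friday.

My first hesitation is the small starting size. Mice made lymphopenic by depletion and thymectomy retain functional T cells, which can be enough against tiny MC38 tumors. For those hosts I would pilot several sizes, including 100–200 mm³, and consider chemoradiotherapy if antibody alone failed to separate them from controls.

But these are Rag1 knockouts. They make no mature T or B cells, so there is no residual pool to sustain a response and conceal the dependence. Our wild-type mice also respond under the proposed conditions. The simple design answers the question, and I will use it.

1. I will match the strains for age and sex, confirm genotypes, and calculate group sizes from the variability in our existing growth curves.
2. I will implant the same MC38 preparation subcutaneously in all mice, using our established inoculum.
3. As each tumor becomes palpable, I will randomize that mouse within its genotype to clone or isotype and call that day 0.
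4. I will keep the dose and schedule that already work here.
5. A blinded colleague will take caliper readings three times weekly until the approved humane endpoint, calculating volume as length × width²/2.
6. I will fit log volume in a mixed model with mouse-level random effects and test genotype × treatment × time. Each strain needs its own isotype arm because baseline growth may differ.

MC38 responsiveness is inconsistent across laboratories, so I will check that the concurrent wild-type arm benefits before interpreting the knockouts. If that benefit disappears in the knockouts, with a reasonably narrow confidence interval, I will report that the activity requires adaptive immunity in this model. I will make no claim about partial T-cell loss, which this experiment does not address.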